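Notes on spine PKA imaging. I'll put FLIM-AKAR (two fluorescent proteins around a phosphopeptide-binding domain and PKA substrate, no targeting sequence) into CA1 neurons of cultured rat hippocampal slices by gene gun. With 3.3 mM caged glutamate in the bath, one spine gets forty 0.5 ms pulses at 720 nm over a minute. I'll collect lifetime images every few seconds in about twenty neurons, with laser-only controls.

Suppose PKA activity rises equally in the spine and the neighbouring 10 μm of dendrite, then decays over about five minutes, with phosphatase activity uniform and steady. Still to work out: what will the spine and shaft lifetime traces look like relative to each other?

Each trace reports the fraction of sensor phosphorylated in that compartment, which depends on local kinase and phosphatase activity and on exchange through the spine neck. With the enzyme activities matched, a lasting difference would need the sensor to behave differently in the two places.

One possibility is that sensor is retained in the spine, especially as stimulation enlarges the head and can restrict the neck. An untargeted soluble protein of this size should exchange in roughly a second or less, perhaps several seconds through a tight neck. Retention would have to last tens of seconds to minutes to matter against a five-minute decay. Even then, trapped sensor would see the same kinase and phosphatase activities as sensor in the shaft, so it would also need protection from dephosphorylation. Nothing about this construct suggests that, and its phosphopeptide-binding domain preferentially engages the substrate on the same molecule.

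The spine also gives fewer photons and sits next to the uncaging spot, so background or bleaching could bias its lifetime. Forty pulses amount to only 20 ms of exposure, and your laser-only controls should reveal appreciable photodamage. With reasonable expression, the low photon count should mainly add noise. Spine enlargement raises brightness but does not itself change lifetime.

I would expect the two traces to be nearly superimposable, with the spine trace noisier. Donor lifetime should fall in both during and just after the uncaging train, reach a similar minimum, and recover together over about five minutes, slightly smoothed by the sensor's kinetics. Any spine lag should be around one frame or less. Compare changes from each region's own baseline and take the shaft region close to the spine, because diffusion will blur and weaken the signal towards the edges of the active stretch.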